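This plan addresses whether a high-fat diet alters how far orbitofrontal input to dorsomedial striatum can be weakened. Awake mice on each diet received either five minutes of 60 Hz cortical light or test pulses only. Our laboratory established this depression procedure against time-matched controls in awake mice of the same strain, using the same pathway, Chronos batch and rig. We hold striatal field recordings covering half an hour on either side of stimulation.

These data arise as test flashes repeatedly sample a pathway before and after induction. Trouble comes when induction is borrowed untested from slices, since transfer is inconsistent across laboratories and needs checking locally. Here, theta-burst or 5 Hz would probably do little. Our procedure was established in this very preparation, however, so no further screening is needed.

We will convert amplitudes to percentages of baseline, average electrodes per mouse, and subtract each diet's control change. We will then report the difference between diets with its confidence interval.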